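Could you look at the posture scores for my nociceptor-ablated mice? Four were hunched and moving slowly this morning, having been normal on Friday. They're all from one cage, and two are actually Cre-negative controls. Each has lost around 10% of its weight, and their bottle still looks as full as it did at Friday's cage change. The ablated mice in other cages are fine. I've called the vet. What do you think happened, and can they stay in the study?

My best bet is dehydration from a blocked or airlocked sipper. One cage, both genotypes and a full bottle all point away from the ablation.

- Replace the bottle now, add gel and wet mash on the floor, and warm part of the cage. Ask the vet about warmed subcutaneous saline, typically 0.5 to 1 ml each.
- Tap the old sipper to check flow, and test the other bottles from Friday.
- Weigh daily against your humane endpoints. Expect clear improvement within a day. Otherwise, or if the bottle works, have the vet investigate food access and infection.

They can probably stay if the vet agrees. Exclude today's posture scores, and wait about a week after weights recover before testing. Record the incident, and check your results with and without that cage.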